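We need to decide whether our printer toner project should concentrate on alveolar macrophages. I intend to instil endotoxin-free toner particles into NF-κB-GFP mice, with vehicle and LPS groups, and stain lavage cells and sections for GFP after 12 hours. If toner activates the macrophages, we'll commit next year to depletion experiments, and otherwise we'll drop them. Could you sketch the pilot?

Base that decision on transcripts in purified cells. With carbon nanoparticles, reporter staining can stay blank despite an inflammatory response and a good LPS control. That is reason enough not to dismiss any cell type on a blank toner slide.

1. Count lavage neutrophils and measure spare-lobe Cxcl1 and Cxcl5 over a time course, including 3, 6 and 12 hours, to choose your harvest. If nothing rises, revisit delivery, dose and timing.
2. Purify lavage macrophages at each time by two hours of adherence and two rinses. This matters greatly, since Tnf and Il1b can increase in mixed lavage cells without increasing in macrophages.
3. Isolate type II cells from dispase-digested lungs too, as the epithelium may be responding.
4. Run qPCR for Cxcl1, Cxcl5, Tnf and Il1b. Subtract the mean Actb and Hprt Ct to obtain ΔCt, then calculate 2^(−ΔΔCt), where ΔΔCt is toner minus vehicle ΔCt for that population.
5. Use 0.1 µg of instilled LPS as the macrophage positive control.

Pursue depletion if toner induces these genes in purified macrophages. If they respond only to LPS while type II cells respond to toner, prioritise the epithelium.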